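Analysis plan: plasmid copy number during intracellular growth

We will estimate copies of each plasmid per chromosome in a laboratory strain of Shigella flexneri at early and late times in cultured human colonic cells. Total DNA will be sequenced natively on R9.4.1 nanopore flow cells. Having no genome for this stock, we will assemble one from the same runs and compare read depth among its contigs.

**Rationale.** Each ratio requires a real plasmid and a correctly assigned chromosome. In this system, an assembly of all non-host reads contains human repeats posing as plasmids, and its chromosome is tangled with the largest plasmid. We will therefore build the genome from reads marked by Dam, a bacterial methyltransferase absent from mammals.

**Assembly.** Signal will be basecalled with Guppy's all-context modification model, with tags retained. Reads aligning to hg38 will be dropped, and the number remaining will not be reported as bacterial depth. Only those with 6-methyladenine at a minimum of one Dam recognition site, located in the read itself, will enter Flye. This recovers the chromosome and plasmids without an existing reference. Because the chromosome can remain split among a few contigs, its depth will be calculated across all of them.

**Quantification.** Short or site-poor reads pass selection less often, and mapping to an established reference requires no selection. We will therefore map all non-host reads to the new assembly and report, for each time point, plasmid depth divided by chromosomal depth.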